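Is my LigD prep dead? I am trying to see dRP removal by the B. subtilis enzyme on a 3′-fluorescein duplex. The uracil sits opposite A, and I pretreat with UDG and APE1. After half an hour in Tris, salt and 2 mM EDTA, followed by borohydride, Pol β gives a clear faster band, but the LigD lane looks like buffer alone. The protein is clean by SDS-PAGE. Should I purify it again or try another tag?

Keep the prep, because healthy LigD would give that gel too. UDG and APE1 leave one nucleotide missing beside the dRP. Pol β tolerates this, whereas B. subtilis LigD needs the missing position filled. Although the lyase chemistry requires no metal, the preceding synthesis requires both metal and nucleotide.

Repeat without the EDTA, using about 0.6 mM MnCl₂ and three tubes: one with 10 µM dTTP, one with 10 µM UTP and one with neither. Try 60 nM protein at 30°C for 30 minutes, and titrate, since that starting point is for nanomolar or lower radiolabelled DNA. Reduce on ice with 100 mM fresh NaBH₄ before loading a 20% urea gel. Release that appears only with nucleotide points to the gap as your problem.

Look above the faster band as well, because LigD can adenylate and seal the product without added ATP. Released fraction is P/(P + remaining dRP), where P includes 5′-phosphate, adenylated and alkali-resistant ligated DNA. Use matching enzyme-free lanes for background. Don't substitute ddTTP to prevent sealing, as LigD inserts dideoxynucleotides poorly.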